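Reading an optical scan of the eye quickly, I'd call a dark gap beside the optic nerve's supporting plate a detachment, especially if it appeared in every slice. Yet collagen can alter light's polarization so that a conventional scanner misses intact tissue. Every slice inherits that blindness.

Likewise, near-infrared readings of exercising muscle can match at two detector distances, apparently ruling out interference from fat. But both light paths cross the fat, which probably makes both understate the fall in oxygenation. In each case, the second look is open to the same fault as the first.

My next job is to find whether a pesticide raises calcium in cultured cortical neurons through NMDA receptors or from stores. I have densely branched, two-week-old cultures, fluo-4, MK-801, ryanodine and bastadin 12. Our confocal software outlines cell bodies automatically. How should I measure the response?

If I accept those outlines, my two blockade experiments become the two slices or distances, both limited by what the soma reveals. In cerebellar granule cells, a somatic rise can resist MK-801 and disappear with store blockade despite substantial NMDA receptor influx, probably in neurites. For cortical cells that's only a suspicion, but it would make me overcredit stores.

So I'll draw separate masks for somata, neurites and all cellular area, confirming an NMDA response in each. I'll run several pesticide concentrations with no blocker, 0.5 µM MK-801, store blockade and both. Unlike the polarization fault, this one has no proven explanation, so better imaging alone can't settle it. I'll check any negative with ten-minute ⁴⁵Ca uptake, subtracting blocker-only controls, and take evoked uptake that MK-801 prevents as evidence of NMDA receptor involvement.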